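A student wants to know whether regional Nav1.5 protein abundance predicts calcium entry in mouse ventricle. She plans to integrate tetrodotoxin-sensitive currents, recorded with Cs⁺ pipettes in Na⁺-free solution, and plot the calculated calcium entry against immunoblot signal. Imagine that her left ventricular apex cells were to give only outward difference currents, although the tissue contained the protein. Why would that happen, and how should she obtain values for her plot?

**Why would the apical current point outward?**

Cs⁺ from the pipette passes out through cardiac Na⁺ channels and outweighs the small Ca²⁺ influx in these cells. Tetrodotoxin blocks both, so both appear in the difference current. Apical calcium entry is present, and becomes visible at room temperature when the internal cation is impermeant.

**What would this do to her plot?**

Her integral would measure net charge from two opposing flows. The apex would seem to have protein without calcium entry, and regions with net inward current might also read too low. Neither further subtraction nor switching to K⁺, which also moves outward, would rescue the correlation.

**How can she get usable values?**

She should replace internal Cs⁺ with 150 mM N-methyl-D-glucamine and use identical solutions for every region, excluding Na⁺, Cs⁺ and K⁺ from the bath. She should then step from −100 mV to a common voltage between −90 and −25 mV, subtract the trace in 10 µM tetrodotoxin, and plot inward charge per unit capacitance against protein abundance.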